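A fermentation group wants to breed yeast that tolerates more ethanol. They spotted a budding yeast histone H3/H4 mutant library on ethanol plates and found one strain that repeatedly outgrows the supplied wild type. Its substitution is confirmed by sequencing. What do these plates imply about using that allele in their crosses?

Check ploidy by flow cytometry before crossing, and rebuild the allele in a fresh haploid before crediting it with tolerance. Growth reflects the substitution together with ploidy, background and acquired mutations. Every replate inherits all four, so repetition cannot separate them. A stock that has become diploid also keeps its markers and mates, yet yields triploids with largely dead spores. To isolate the substitution's contribution, therefore, compare several independent integrants with identically built wild types. Even a strong effect may disappear or intensify. Accept it if it recurs and segregates with the allele.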